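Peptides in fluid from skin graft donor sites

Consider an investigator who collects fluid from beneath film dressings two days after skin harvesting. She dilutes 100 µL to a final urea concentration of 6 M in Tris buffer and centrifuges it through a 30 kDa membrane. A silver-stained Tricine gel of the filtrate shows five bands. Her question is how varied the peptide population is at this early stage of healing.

Such bands arise only from peptides that cross the membrane. With urea alone, many fail to do so, probably because they cling to retained proteins or the filter, although that explanation is untested. Five bands may therefore understate the diversity, as would mass spectrometry of that filtrate.

Before interpreting them, the investigator should extract fresh aliquots in urea alone, urea with 0.05% RapiGest, and urea with 0.1% trifluoroacetic acid, incubating each for 30 minutes before filtration. A fuller lane with either additive shows that extraction was the constraint. Unique peptide counts then decide which buffer to adopt.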